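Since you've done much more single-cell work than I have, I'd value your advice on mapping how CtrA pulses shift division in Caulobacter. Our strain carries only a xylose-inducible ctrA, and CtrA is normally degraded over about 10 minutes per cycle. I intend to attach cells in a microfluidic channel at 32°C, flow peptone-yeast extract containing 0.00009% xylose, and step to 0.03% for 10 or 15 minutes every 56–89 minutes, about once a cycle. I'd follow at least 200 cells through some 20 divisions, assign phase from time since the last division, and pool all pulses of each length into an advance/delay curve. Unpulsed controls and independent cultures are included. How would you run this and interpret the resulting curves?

Xylose drives ctrA transcription, flow removes the inducer quickly, and proteolysis clears CtrA before each round of replication. Each pulse is therefore a brief push on a protein pool that is emptied every cycle. Could one pulse alter the response to the next and spoil the pooling? Its effect would have to survive that clearance, and 56–89 minutes is long compared with roughly 10 minutes of degradation. What mainly persists is the shift in timing, which you account for by reassigning phase from the latest division.

So I'd pool as planned, keeping the two pulse lengths separate. Use the whole range of spacings so that pulses land at all phases. With T as the mean unpulsed period, plot (T minus the pulsed cycle's length)/T against pulse onset time since division divided by T. Apply the same calculation to sham pulse times in controls for your baseline, and bootstrap whole cells within cultures.

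Values above baseline are advances, and those below are delays. Flat stretches mark insensitive phases, while the peak and trough estimate how far periodic pulses could pull the division period.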